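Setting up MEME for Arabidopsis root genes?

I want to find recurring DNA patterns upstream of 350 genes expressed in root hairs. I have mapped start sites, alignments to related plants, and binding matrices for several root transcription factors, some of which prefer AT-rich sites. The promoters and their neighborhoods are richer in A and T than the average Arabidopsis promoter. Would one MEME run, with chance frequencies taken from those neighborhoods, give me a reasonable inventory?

Best answer: Compare two backgrounds before calling it an inventory. In AT-rich mouse olfactory receptor promoters, MEME misses a real homeodomain motif when its background, the model of chance DNA, comes from neighboring sequence. Homeodomain-like motifs appear with a genome-wide promoter background. Should that carry over to your plants, one run could leave out an important site.

1. Extract 200 bases upstream of each start, remove near-duplicates, and put some promoters aside for confirmation.
2. Build a second-order Markov background from a few kilobases around the starts. Build another from 1-kb promoters across the Arabidopsis genome.
3. Run MEME with each, holding every other setting constant, and save both outputs.
4. Mask the dominant motif and TATA boxes and repeat. In the mouse promoters, masking under the local background rescues the motif in MotifSampler, another finder, but fails to do so in MEME.
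5. If the searches agree and known motifs appear, retain the local background. If your root factors never appear, scan with their matrices. Compare counts with the adjacent 200 bases and 10,000 dinucleotide-preserving shuffles, and compare site conservation with other promoter bases. Correct for the number of matrices, and plot site positions.
6. If the genome-wide background adds an AT-rich motif, repeat that search on a few dinucleotide-preserving shuffles. An equally good score there means the search provides no evidence for it. Otherwise, first try the tests in step 5 on the promoters you put aside, since reusing discovery sequences exaggerates significance.

A commenter asks: "Why does MEME lose the motif, and would a different explanation change your advice?"

Probably AT-rich sites look unremarkable against AT-rich DNA, but that is an inference. The advice stands either way, because comparing runs shows directly whether the background changes your results. Run both, and keep an extra motif only if it beats the shuffles and is independently confirmed.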